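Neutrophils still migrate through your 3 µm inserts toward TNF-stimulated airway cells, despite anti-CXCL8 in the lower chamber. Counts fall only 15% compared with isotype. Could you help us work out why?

The likeliest reason is that CXCL8 is only one of the attractants. TNF-stimulated airway cells also release CXCL1, CXCL2 and CXCL5, which act through CXCR2. Too little antibody is the next possibility, followed by high background migration. The 3 µm pore size is appropriate for neutrophils.

In one experiment, compare medium alone, TNF without airway cells, unstimulated cells, stimulated cells and about 10 nM recombinant CXCL8. Test the last two with antibody at 1, 10 and 30 µg/mL, added 30 to 60 minutes before the inserts. Also test a CXCR2 antagonist, pretreating the neutrophils and keeping it in both chambers.

If the antibody blocks recombinant CXCL8 but migration toward the cells falls only with the antagonist, other CXCR2 ligands are probably responsible, so combine the blockers. If it fails against recombinant CXCL8, try a fresh, validated neutralizing antibody. If combined blockade does little, test an LTB4 receptor antagonist.

High counts with medium alone suggest activated neutrophils or too long an incubation. Use freshly isolated cells and stop at 45 to 60 minutes for bare inserts. Subtract this background before calculating inhibition, as it can make a substantial block look like 15%.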